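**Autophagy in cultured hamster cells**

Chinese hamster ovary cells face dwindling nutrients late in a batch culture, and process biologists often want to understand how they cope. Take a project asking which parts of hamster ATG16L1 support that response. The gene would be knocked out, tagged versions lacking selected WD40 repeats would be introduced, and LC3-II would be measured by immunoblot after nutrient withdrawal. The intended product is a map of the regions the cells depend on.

Include a construct lacking the entire WD40 domain, and run it beside every repeat mutant, with full-length, parental and knockout controls. If it supports lipidation, a repeat mutant's failure cannot show that the missing repeat is needed.

This control matters because damage does not always scale with deletion size. In human HeLa knockouts carrying tagged ATG16L1, loss of one repeat essentially abolishes canonical LC3 lipidation. Loss of the domain permits lipidation but postpones induced autophagy by hours and depresses basal protein turnover. Findings vary from lab to lab, and neither outcome should be assumed for hamster cells.

Check the stable lines by probing ATG16L1 and LC3-II at 0, 1 and 6 hours of starvation, with and without bafilomycin. Extend the comparison of LC3-II and p62 through 12 hours, since one late sample can conceal a lag. Then measure long-lived protein degradation in fed cells with an azidohomoalanine label and methionine chase.

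Draw the map by reading each repeat mutant against the domain deletion, and mark a region as fully dispensable only when its removal preserves both the timing and the basal turnover of the full-length line.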